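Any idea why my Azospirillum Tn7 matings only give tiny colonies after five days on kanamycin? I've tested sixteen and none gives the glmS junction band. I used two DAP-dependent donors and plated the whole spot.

Those are most likely background, with few or no real insertions.

1. A whole spot can shelter sensitive cells. Wash off the DAP, plate tenfold dilutions, and restreak existing colonies on kanamycin beside the parent. No regrowth means background. If the parent grows, titrate 25 to 100 µg/ml.
2. Transfer or transposition may be poor. Verify both plasmids, then mate washed, exponential cultures 1:1:1 overnight at 30°C with 0.3 mM DAP. Include a no-transposase control, where similar counts indicate background.
3. The PCR may be failing. If restreaks grow well, amplify the marker and check your glmS primer against your strain's genome, including any second copy.

If nothing emerges, mate in a kanamycin-resistant pBBR1 plasmid to test transfer and selection, and switch markers if background persists. Also try the Tn7 mating with and without a DAP-dependent strain carrying the conjugal helper pEVS104. It improves recovery in some species even with RP4 donors, though Azospirillum may differ.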